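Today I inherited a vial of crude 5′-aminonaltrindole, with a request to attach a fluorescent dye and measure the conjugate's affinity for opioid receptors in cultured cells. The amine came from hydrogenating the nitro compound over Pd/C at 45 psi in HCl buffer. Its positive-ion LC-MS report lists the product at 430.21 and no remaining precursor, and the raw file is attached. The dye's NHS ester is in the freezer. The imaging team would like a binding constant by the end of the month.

A binding constant will only mean something if the probe is one compound, and loss of the precursor does not establish that. The HCl buffer bothers me. Despite the hydrogen and palladium, it can supply chlorine to a phenolic morphinan, probably on the phenol ring. The resulting amine would also take up dye, leaving me with two fluorescent ligands whose affinities might differ.

Before thawing the ester, I will reopen the raw file. The chlorinated amine would lie 33.96 above my target, at 464.17, with a coeluting 466.17 signal about a third as strong. That pair should normally have its own retention time. A routine check for over-reduction at +2 would miss it, although I will look there and at +16 for hydroxylamine too.

Evidence for this side reaction is limited to a different positional isomer, with no reported level, so I cannot guess what this vial contains. If I find it, I will remove it before labeling and confirm the purity again. For any fresh batch, I will hydrogenate the free base using acetic acid.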